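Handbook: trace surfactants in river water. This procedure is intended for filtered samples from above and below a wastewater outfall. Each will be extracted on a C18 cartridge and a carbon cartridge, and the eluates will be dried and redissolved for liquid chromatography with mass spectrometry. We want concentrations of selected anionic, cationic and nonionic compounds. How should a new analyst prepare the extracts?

1. Begin with a separate vial for each cartridge's eluate. In at least one estuarine water, combining them before drying lowers dye readings for all three classes, sometimes leaving cationics undetected. Whether river extracts measured by mass spectrometry suffer too is unknown. Dye masking cannot operate here, but loss while drying a larger volume is a possible cause that could carry over.
2. Extract two identical sets of replicates and procedural blanks, so that you can test the shortcut on this river.
3. In one set, dry and analyse each eluate individually. Measure every target in both extracts, because a compound may be caught on both cartridges.
4. In the other set, combine each sample's eluates before drying. Redissolve all extracts in the same volume, so that their concentrations are comparable.
5. Subtract the matching blanks, add each separate pair and compare the sum with the combined result. Require detectable values, since two nondetects show nothing about loss.
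6. Allow pooling only for the water and concentration range in which every target agrees. Until then, analyse both extracts and report their sum.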